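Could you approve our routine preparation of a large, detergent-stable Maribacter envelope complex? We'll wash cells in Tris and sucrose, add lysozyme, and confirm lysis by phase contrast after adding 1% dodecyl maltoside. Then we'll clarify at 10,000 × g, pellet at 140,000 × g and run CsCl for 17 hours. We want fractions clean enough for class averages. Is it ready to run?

One step sends a reagent after something lying beneath a dense layer, and nothing confirms that it finishes the job. Protected regions often react incompletely. Microscopists meet a possible example in rat brain, where vessels with the heaviest coat of astrocyte cells often stain weakly for collagen, perhaps because antibody is excluded.

Your layer is the outer membrane, and lysis doesn't show that the peptidoglycan beneath was fully digested. Pieces probably persist with OmpA-like proteins attached, pass through clarification and band beside the target. Your averages might then describe mostly contaminants.

I'd move the lysozyme before running it. Start with detergent lysis and keep your first two spins. Then resuspend the high-speed pellet in detergent buffer with 0.5 mg/mL lysozyme, 5 mM EDTA and protease inhibitors, and incubate at 37 °C for 15 minutes. Pellet once more and load that material onto CsCl. This rests on limited evidence, so keep your original order for half the first batch and check which half is dominated by your subunits.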